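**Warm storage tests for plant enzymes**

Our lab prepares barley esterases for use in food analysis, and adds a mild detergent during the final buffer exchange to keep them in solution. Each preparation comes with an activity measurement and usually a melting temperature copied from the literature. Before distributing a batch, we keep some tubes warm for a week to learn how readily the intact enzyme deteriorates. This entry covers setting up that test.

1. Trace the quoted melting temperature (Tm) to its construct and buffer. Do not simply deduct a few degrees and choose 37 °C, because even mild detergents can move the transition substantially. The wild-type SARS-CoV-2 receptor-binding domain on a trimeric scaffold has a Tm of roughly 49 °C without detergent and 37 °C in 0.75% CHAPS, which puts its proper hold near 25 °C.

2. Prepare enzyme in the complete formulation and in otherwise identical buffer lacking detergent. This pairing matters most. Published effects are few and conflicting, and some enzymes become more stable, so no standard correction can replace your own check.

3. Follow tryptophan fluorescence from 20 to 95 °C. Calculate the barycentric mean wavelength as Σ(wavelength × intensity)/Σ(intensity). It changes as unfolding alters the tryptophans' surroundings.

4. Mark the steepest point of the first transition as Tm, and mark where the trace departs from baseline. Both are needed because unfolding starts well before the midpoint.

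5. Choose a temperature below that departure, starting 10–12 °C under the formulated enzyme's Tm. For a two-state protein, estimate the unfolded fraction as 1/(1 + exp[(ΔH/R)(1/T − 1/Tm)]), using kelvin and R = 8.314 J/mol/K. With an illustrative unfolding enthalpy ΔH of 300,000 J/mol, a 5 °C margin leaves about 13% unfolded and a 10 °C margin about 2%.

6. Assay tubes on days 0, 1, 3 and 7 beside enzyme stored at −70 °C. Early sampling helps reveal an overly warm setting. Full activity does not by itself show that the enzyme stayed folded, as it may recover on the bench.

7. Record cloudiness separately from folding. Function can be lost long before aggregates become detectable.

8. File the curves with the buffer recipe, and repeat them for each new enzyme or detergent, since the result belongs to that combination.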